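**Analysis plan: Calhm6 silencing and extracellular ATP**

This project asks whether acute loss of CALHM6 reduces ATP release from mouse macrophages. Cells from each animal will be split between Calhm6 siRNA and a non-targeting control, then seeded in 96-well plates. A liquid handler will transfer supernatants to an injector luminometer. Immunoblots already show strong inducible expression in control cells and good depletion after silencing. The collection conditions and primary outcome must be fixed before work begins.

**Collection.** The endpoint will be ATP accumulated over three hours of stimulation. Although the injector would make a quick EDTA pulse convenient, that CALHM1 procedure yields no detectable CALHM6-dependent release, probably because the protein remains intracellular until recruited. Successful silencing would therefore appear to do nothing.

Each well will hold about 50,000 resting cells in medium with normal calcium and magnesium. Stimulated wells will receive poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and the ATP breakdown inhibitor ARL 67156 at 1 mM simultaneously. Baseline wells will receive only the inhibitor. All automated washes will be disabled during the 37°C incubation. Readings will be calibrated against nanomolar standards in the same medium.

**Primary outcome.** For each animal, we will subtract the stimulation-induced ATP rise in silenced cells from the rise in control cells. We will report the mean across animals with its confidence interval.

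**Quality control.** Because the conditions have little validation and this plate format is scaled by area, a pilot will check timing and spiked ATP recovery. LDH measurements will test whether transfection damage could explain any difference.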